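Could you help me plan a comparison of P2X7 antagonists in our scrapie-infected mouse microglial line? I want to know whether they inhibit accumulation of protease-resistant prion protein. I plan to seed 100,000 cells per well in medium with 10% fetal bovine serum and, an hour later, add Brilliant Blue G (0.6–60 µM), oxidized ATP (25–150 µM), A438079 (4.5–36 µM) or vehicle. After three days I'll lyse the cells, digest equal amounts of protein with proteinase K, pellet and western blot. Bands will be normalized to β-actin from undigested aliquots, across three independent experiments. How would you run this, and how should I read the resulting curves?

My first thought is that dying cells could mimic prion clearance. However, loading equal protein and normalizing to actin largely correct for cell loss, and serum albumin binds Brilliant Blue G, lowering its free concentration. A large false decrease would need substantial injury, which seems unlikely over most of this range and would show in a parallel cell count.

I also wonder whether a decrease would implicate P2X7. Brilliant Blue G is a sulfonated, protein-binding dye that could affect prion protein directly, while oxidized ATP has other targets too. That matters for the mechanism, but it doesn't undermine your test of inhibition.

I would run it as planned, matching vehicle, washing before lysis, keeping digestion conditions constant and counting viable cells in sister wells. I'd sum the three glycoform bands, normalize to actin and plot percentage of vehicle against log concentration, fitting a nominal IC50 only where the curve crosses 50%. A dose-dependent fall in healthy cultures means reduced accumulation. If all three compounds work, P2X7 involvement is plausible. If only Brilliant Blue G works, with the more selective A438079 inactive, I'd favour a real effect independent of P2X7.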